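Over the right ventricle of a mouse heart paced from the left, a voltage dye often reports a quick rise followed by a slow climb. The climb probably comes from the septum under the thin wall. Attributing the whole signal to the wall makes its activation look late, and reproducibly so.

In epithelial cultures, loose cells perched on the sheet can express a reporter that the sheet itself never received. Collapsing the image stack merges the layers and inflates delivery. Both errors arise because the measurement takes in more territory than the conclusion refers to.

Exercise.

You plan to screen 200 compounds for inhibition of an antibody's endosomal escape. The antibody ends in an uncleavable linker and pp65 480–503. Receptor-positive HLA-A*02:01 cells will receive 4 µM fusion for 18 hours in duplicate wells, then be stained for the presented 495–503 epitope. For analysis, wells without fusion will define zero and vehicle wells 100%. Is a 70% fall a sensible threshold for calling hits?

Solution. The scale assigns every bit of specific staining to the cytosolic route. If an adjacent source contributes, it creates a floor that blocking this route can't lower. Here extracellular fusion takes the place of the septum and the perched cells. Because it terminates at the epitope's C-terminal anchor, it loads surface MHC-I directly, and this can supply most of the signal. Even a perfect escape inhibitor could miss the threshold.

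Retiming a trace or viewing a stack sideways helps in the other cases, but reanalysis can't sort these complexes by origin. Replace the segment with 480–516 before screening. Native downstream sequence stops surface loading, and 13 residues are ample for processing, whereas six or fewer would lose the true signal too. Confirm staining after 18 hours at 37 °C and none after 3 hours at 4 °C. Then set the threshold from the separation between the active fusion and an escape-deficient antibody bearing the same extended segment, which should read at background.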